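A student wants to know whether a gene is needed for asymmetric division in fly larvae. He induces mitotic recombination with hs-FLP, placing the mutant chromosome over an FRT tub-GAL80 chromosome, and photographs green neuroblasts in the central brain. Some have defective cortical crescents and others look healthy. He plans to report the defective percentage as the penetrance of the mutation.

**1. Why might that percentage be too low?**

A central brain neuroblast can stop expressing GAL80 while keeping the transgene, and its daughters inherit that state. They are green but still carry a wild-type allele, so they swell the healthy class.

**2. How can he tell which clones are mutant?**

He should reserve a channel for the gene's protein, or for a GAL4-independent marker distal to the FRT on the GAL80 arm, which true clones lose. He then assigns genotypes without seeing the crescents, scores confirmed mutants, and states how many clones he rejected. Brightness, another UAS reporter, and missing GAL80 RNA cannot separate the two classes.

**3. What can he do with the existing photographs?**

He can count neuroblast clones per lobe, including empty lobes, in matched unshocked larvae (b) and induced larvae (m). The false fraction is f ≈ b/m, and the mutant defect frequency is about (observed − f × control)/(1 − f). This assumes normal heterozygotes and background unchanged by induction, so he should bootstrap over brains and present it beside the raw frequency as a sensitivity analysis.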